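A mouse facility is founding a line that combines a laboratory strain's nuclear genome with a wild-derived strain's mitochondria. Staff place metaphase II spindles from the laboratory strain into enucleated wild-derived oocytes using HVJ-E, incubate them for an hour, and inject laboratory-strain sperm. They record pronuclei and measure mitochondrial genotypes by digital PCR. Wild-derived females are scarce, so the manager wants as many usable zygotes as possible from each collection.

**Question 1. Where might this workflow be wasting eggs?**

The likeliest avoidable loss lies between fusion and injection. Although the pause looks protective, suction and fusion can trigger activation, probably by admitting calcium, and using HVJ-E does not rule this out. Some eggs then enter anaphase while still unfertilized. A newly fused membrane exposed to cytochalasin may also withstand the needle poorly. The cost can be roughly a fifth of the normal zygotes.

**Question 2. What should the staff do instead?**

The key change is to fertilize first and replace the spindle straight afterward, handling few enough eggs to avoid any queue.

They should inject each intact wild-derived oocyte at a site distant from its spindle and move it directly into 2.5 µM (1.2 µg/mL) cytochalasin B for 5–10 minutes. Next, they extract its spindle with a pipette of 15 µm inner diameter and take up the laboratory-strain spindle with one of 12 µm.

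In a 5:3:2 blend of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, they push out the cytoplasm at each end of the karyoplast in turn and swing it off without tearing the membrane. They immediately expose half the karyoplast to HVJ-E for 40–60 seconds, slide it beneath the zona, and maintain contact for 3–5 minutes. Once it fuses, they wash carefully and culture, since traces of cytochalasin can stop the second polar body from emerging.

**Question 3. How will they know whether it helped?**

Success varies among laboratories, and younger oocytes may gain less, so they should run both orders within sessions at equal oocyte age, accumulating about 80 eggs for each. Normal fertilization equals zygotes with two pronuclei and a second polar body divided by reconstructed oocytes, and the target is the injection-only rate. Staining tubulin and DNA in some rested eggs just before injection will reveal early anaphase. Finally, laboratory-strain mitochondrial DNA copies divided by total copies gives the carryover.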